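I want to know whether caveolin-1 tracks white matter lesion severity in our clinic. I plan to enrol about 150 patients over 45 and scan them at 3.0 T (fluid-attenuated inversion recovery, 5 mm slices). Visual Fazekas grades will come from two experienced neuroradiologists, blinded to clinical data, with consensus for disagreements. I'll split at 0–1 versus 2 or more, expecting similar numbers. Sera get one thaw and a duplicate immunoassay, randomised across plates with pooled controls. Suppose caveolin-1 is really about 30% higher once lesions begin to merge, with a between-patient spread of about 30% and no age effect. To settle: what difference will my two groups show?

The comparison depends on whether the grading boundary matches the biological one. Fazekas grade 2 in deep white matter marks the beginning of confluence, so splitting 0–1 from 2 or more puts the cut where caveolin-1 is supposed to rise.

Visual grading is subjective, however, and its errors do not cancel: misplacing patients in either direction pulls the group means together. Taking the true levels as 100 and 130, a rough allowance of 10% misassigned in each group gives 103 and 127, a difference of about 23%. Halving the difference would require about a quarter of patients to be misassigned. That is unlikely with two experienced readers reaching consensus on 3.0 T images, since disagreement mainly concerns borderline scans.

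A second possibility is that the sera differ systematically in measurement. Both groups receive one thaw and are randomised across plates, so proportional losses and calibration errors should cancel in their ratio. Duplicate assay imprecision of roughly 5–10% adds little to a 30% biological spread. The higher-grade patients will probably be older, but age has no effect under the stated assumption.

With about 75 patients per group, the standard error of the difference is roughly 5–6 percentage points. The group graded 2 or more should therefore show caveolin-1 about 25% higher, slightly below the true 30%, with a 95% confidence interval of roughly 14–36%. That difference should be clearly detectable despite considerable overlap between individuals, and the plan can proceed as it stands.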